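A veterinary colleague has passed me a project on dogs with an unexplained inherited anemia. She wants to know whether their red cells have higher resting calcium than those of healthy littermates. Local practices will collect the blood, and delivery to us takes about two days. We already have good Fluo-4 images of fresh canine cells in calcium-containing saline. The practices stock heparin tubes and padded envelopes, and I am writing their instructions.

Mailing heparinized blood unchilled would be routine, but it could create the elevation we are looking for. Warm red cells burn through glucose, lose ATP and start admitting calcium. Warm EDTA would not rescue them.

My instructions will specify citrate-phosphate-dextrose-adenine (CPDA), filled to the line, refrigerated immediately and sent at 4°C with padding against the cold packs. Arriving fueled and intact seems to matter more than having normal plasma calcium on the way. A healthy dog's sample will share each parcel.

That choice rests on sparse human evidence, and labs disagree, so I must verify it in dogs. I will measure affected and healthy animals fresh, then after 24, 48 and 72 hours of chilled storage with occasional shaking, dividing by each animal's fresh value. Unless drift is small beside the expected difference, the dogs must come here.

On arrival I will check hemolysis, which could remove the abnormal cells, and wash and load with glucose and calcium. Returning calcium can cause a brief overshoot, so I will fix the reading time on the plateau.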